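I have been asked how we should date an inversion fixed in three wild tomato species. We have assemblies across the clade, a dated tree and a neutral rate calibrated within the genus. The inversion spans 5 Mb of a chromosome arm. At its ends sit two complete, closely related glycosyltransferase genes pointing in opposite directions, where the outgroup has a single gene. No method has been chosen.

Most people would fret about borrowing a substitution rate from a distant plant, but ours is local. What bothers me is that the handiest timekeeper may be older than the thing I want to time. Material that an event merely moves brings along all the change that it has already accumulated, and no calibration removes that head start.

The two glycosyltransferases could be such material. If they sat side by side for ages before the inversion parted them, their divergence would push it too far back, and we might link it to the wrong episode in the clade's history.

In Drosophila, a break between older tandem copies is known to mimic a duplication made by staggered breaks, and it happens too often for the one-event story to win by default. I don't know the frequency in tomatoes, so this is a suspicion to test. Our outgroup is no test, as it may have branched off before any duplication.

My estimate will be the interval between the carriers' common ancestor and their separation from the nearest uninverted species, with a note that ancestral polymorphism could make the inversion older. I will search close noncarriers for a tandem pair, build a gene tree with neighbouring family members, and align both ends, including noncoding DNA. Copy divergence goes in as an approximate maximum, unless it agrees with the interval and the ends show an arbitrarily copied segment, with shared spacer or broken genes.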